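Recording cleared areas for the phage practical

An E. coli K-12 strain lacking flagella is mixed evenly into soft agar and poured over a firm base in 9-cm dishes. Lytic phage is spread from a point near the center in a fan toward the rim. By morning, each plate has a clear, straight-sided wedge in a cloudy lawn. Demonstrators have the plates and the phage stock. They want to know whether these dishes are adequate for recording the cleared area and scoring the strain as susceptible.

These dishes are adequate. A wedge can mislead when it is cut into a migrating chemotactic front, because leftover attractant draws the flanks inward and may close the gap farther out than a small dish allows. That case calls for large plates and long imaging. This strain cannot swim, however, and it was present throughout the agar from the start. There is no traveling front to steer, so read the plates in the ordinary way.

1. Inspect the lawn away from the wedge. It should be evenly cloudy, since a patchy pour makes clearing hard to interpret.
2. Compare with a plate spread with sterile buffer, preparing one if necessary. This shows whether the spreading itself damages the lawn.
3. Photograph each dish beside a ruler at a fixed incubation time. Consistent timing and lighting make the boundaries comparable.
4. Set the image scale, trace the clear region, and record its area. For a neat circular sector, check it with A = πr²θ/360, where r is the radius and θ is the angle in degrees. The shape mainly records where phage was applied.
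5. Spot tenfold dilutions of the stock on a fresh lawn and incubate overnight. Separate plaques at high dilution confirm that the phage multiplies on this host, whereas a concentrated stock can sometimes clear cells without doing so.
6. Score the strain as susceptible if plaques form and the buffer control is intact. Enter the area, medium, temperature, and incubation time, so that the next class can repeat the conditions.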